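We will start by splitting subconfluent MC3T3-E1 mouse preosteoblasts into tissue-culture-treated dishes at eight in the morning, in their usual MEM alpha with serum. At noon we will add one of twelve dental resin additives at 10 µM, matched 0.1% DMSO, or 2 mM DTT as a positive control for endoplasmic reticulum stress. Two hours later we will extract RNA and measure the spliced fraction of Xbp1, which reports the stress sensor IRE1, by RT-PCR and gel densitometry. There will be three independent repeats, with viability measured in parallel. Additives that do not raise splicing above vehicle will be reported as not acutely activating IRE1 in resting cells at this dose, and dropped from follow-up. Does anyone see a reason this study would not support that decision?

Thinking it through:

The decision rests on negative results, so I need to know whether an active additive could look like vehicle. Is two hours too short? IRE1 cuts existing Xbp1 mRNA without waiting for new transcription, and splicing can rise within an hour. Slower effects would be missed, but the claim is only about acute activation. Could serum binding or the modest concentration conceal activity? Possibly, yet the conclusion is limited to this dose, and the 0.1% DMSO is matched.

What state are the cells in at dosing? Eight until noon is only four hours. They should have attached to treated plastic by then, but they have just been detached, stripped of some surface proteins and given fresh serum. They are still spreading, rebuilding adhesions and readjusting protein synthesis. I can't call that resting.

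Would that alter the answer, or just the wording? IRE1 responds to the balance between folding load and capacity in the endoplasmic reticulum. If recovery raises basal splicing, a small additive effect must be detected against a higher, shifting background, using gels and three repeats. If recovery instead lowers secretory protein synthesis, there is less protein to misfold, and a mild stressor may produce less splicing. I don't know which would dominate, but either could turn a weak positive into a negative.

Wouldn't the controls reveal this? Vehicle dishes share the same history, so they offer no settled baseline for comparison. DTT at 2 mM disrupts disulfide formation so broadly that it should work regardless, proving that splicing is detectable without establishing sensitivity to mild stress. Viability would also look normal in healthy, recovering cells.

So I do see one reason: the timing doesn't support a statement about resting cells. I am sure of that mismatch, and less sure that it would actually conceal a hit, but dropped additives get no second chance. Plate the cells about a day earlier, at a density that leaves them subconfluent, and keep the rest unchanged.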